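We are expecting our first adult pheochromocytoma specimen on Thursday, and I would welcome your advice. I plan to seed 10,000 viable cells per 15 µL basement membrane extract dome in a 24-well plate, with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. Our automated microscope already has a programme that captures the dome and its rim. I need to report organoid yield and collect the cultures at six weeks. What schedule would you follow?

The most important change is to extend that programme to the whole well. Cells from these tumours can migrate out of the matrix, with organoids appearing outside from around day 14. Inside, a mesenchymal-looking network develops near week three and shrinks into a dense cluster near week four. Your present field could miss real growth and show you a convincing false organoid.

On Thursday, acquire a wall-to-wall 4× tile scan that includes the floor and the full dome depth. Save the dome outline and note existing aggregates. Repeat this every week, adding 10× or 20× views of anything that develops.

At every medium change, first look beyond the dome and see whether organoids are anchored or floating. Withdraw medium slowly by hand from an empty area, and examine it before throwing it away.

For counting, choose a size threshold that you will keep for all donors. List outside organoids, organoid-like structures within the dome and dense clusters separately. Exclude the original aggregates and the dense clusters, then divide the organoid counts by 10,000, stating location and culture day.

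Let growth decide the harvest date. First passage may need five to nine weeks, so a sparse well at six has not failed. When ready, retain the medium, rinse the surrounding floor into a collection tube, and only then dissolve the dome. Label dense clusters separately, because their role is unknown despite their similar markers. Scan the empty well and reconcile what you recovered with your last count.

To check identity, stain an aliquot alongside the patient's tissue for synaptophysin, chromogranin A, SOX10 and nestin. Chromaffin markers tend to be weaker in culture, and metanephrine secretion wanes.

These handling precautions are inferred from limited observations, and other genotypes or formats may differ. Narrow the imaging field only if your own full scans justify it.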